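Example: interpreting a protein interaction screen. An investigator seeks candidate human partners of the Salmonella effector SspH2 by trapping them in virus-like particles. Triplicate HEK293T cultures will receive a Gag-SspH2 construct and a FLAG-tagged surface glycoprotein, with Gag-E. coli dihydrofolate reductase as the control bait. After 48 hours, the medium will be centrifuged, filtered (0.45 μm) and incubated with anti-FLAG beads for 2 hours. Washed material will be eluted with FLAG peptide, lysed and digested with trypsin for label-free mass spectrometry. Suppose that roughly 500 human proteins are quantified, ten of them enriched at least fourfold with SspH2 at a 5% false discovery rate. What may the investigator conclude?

Trapping partners in virus-like particles was developed with mammalian proteins accessible from the cytosol. It relies on a bait that folds in human cells, meets its partners near the plasma membrane and allows Gag to bud. Although bacterial, SspH2 normally works inside host cells and localises to the plasma membrane, so it fits those conditions well.

The fusion could conceivably obstruct assembly, but Gag tolerates many large additions, and a severe defect would mainly deplete proteins relative to the control. Quantifying roughly 500 proteins, with ten selectively enriched by SspH2, is more consistent with successful capture against a shared particle background. Glycoprotein-bearing vesicles can also contribute background, so Gag and SspH2 peptide intensities in the existing data provide the direct confirmation. Nothing described suggests that budding failed.

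SspH2 also differs from a passive bait in being an E3 ubiquitin ligase. Some substrates might be degraded or released before packaging. That could shorten the list and makes absence uninformative, but it does not undermine the proteins recovered.

The investigator may conclude that the ten proteins are candidate SspH2 partners, enriched relative to an unrelated bait in HEK293T-derived particles. The remainder show no association by the chosen criteria. The screen does not establish direct binding, ubiquitination or relevance during infection, so reciprocal co-immunoprecipitation or another independent interaction assay is the appropriate next step.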